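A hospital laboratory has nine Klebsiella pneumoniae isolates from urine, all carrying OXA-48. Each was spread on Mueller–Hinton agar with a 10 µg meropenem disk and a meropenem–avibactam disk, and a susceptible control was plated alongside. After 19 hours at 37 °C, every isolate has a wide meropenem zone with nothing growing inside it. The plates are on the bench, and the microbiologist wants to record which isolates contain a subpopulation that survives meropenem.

These OXA-48 producers have had only 19 hours, and their survivors may need 40 to form visible colonies. Record each as undetermined. Photograph the plates, reincubate them to 40 hours in total, and look again. Discrete colonies of the same species inside the zone make an isolate positive. Only a zone that remains clear is screen-negative, which still does not exclude rare survivors. Keep the control and combination disks incubating equally long, because clear zones there argue against drug decay alone. Repeat the run if the control zone develops colonies.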